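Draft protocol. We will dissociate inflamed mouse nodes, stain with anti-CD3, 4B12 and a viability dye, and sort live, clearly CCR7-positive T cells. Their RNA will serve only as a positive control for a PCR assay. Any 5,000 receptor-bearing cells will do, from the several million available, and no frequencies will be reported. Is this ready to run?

Comments. Dead cells soaking up antibody are the obvious worry, but the viability dye excludes them.

Detection also depends on one site that a partner could cover, making positives look negative. CCL19 can mask surface CCR7 from 4B12 in ligand-rich tissue. Evidence across labs is mixed, so anyone comparing expression should check paired aliquots with and without a brief acid wash.

It may well happen here, but masking only dims cells. It cannot put a receptor-free cell in your positive gate, and you can afford to miss many true positives. Proceed as written.

1. Stain directly.
2. Set the gate well above a fluorescence-minus-one control.
3. Collect 5,000 live single cells and extract their RNA.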